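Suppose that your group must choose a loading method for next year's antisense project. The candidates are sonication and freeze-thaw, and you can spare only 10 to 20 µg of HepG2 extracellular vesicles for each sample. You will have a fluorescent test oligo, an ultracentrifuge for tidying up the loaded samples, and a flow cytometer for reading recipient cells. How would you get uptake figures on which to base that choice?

Uptake figures come from whatever survives loading, cleanup and incubation, so the cleanup is part of your result. With HepG2 preps of about 15 µg, one ultracentrifugation erases nearly all the oligo signal on capture beads after either loading method, possibly through vesicle loss or release of loosely held oligo. You could end up ranking two leftovers. So, unless you have confirmed that the signal survives, give the cells each complete loading mixture. Give other wells free oligo at an identical final concentration, and choose by the gain over those wells.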